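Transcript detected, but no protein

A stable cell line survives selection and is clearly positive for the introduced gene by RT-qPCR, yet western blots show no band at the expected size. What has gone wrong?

Most likely, the cells make an RNA that yields little or no protein. Survival proves only that the resistance marker works, and qPCR detects a short stretch of template, which may be scarce or part of a defective message. Include a no-RT control on DNase-treated RNA, since integrated cDNA also amplifies. A signal ten or more cycles behind GAPDH suggests weak expression.

The quickest way to narrow things down is to transfect the same plasmid transiently into HEK293T cells and blot at 48 hours beside the stable and parental lines, ideally with a known positive sample.

If the transient gives a band, suspect low expression or silencing in the stable line, especially with a CMV promoter or a product that slows growth. Random integration can also break the gene while sparing the marker. Test an early passage and several other clones, or rebuild with EF1 alpha or CAG and the marker linked downstream by an IRES or 2A peptide. Use an inducible promoter if the protein is toxic.

If the transient is blank too, suspect the construct or the blot. Sequence the whole plasmid, checking the start codon, Kozak context, tag frame and any premature stops. If it is correct, try an antibody against the tag or another epitope, and confirm transfer with Ponceau. Probe the whole membrane, because processing or glycosylation can move a band far from its predicted size.

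The protein may also be made and then lost. A band that appears after four to six hours in 10 µM MG132 points to rapid degradation, which moving the tag or supplying a binding partner may cure. Check the medium for a secreted protein, lyse directly in SDS buffer for a nuclear or insoluble one, and warm multipass membrane proteins at 37°C, since boiling aggregates them.

Should everything check out, immunoprecipitating from about a milligram of lysate can reveal protein too scarce for a direct blot.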